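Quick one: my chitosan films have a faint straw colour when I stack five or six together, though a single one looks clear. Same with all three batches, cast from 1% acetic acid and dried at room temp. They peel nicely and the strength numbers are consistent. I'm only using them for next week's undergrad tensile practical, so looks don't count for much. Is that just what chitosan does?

Yes, that's normal for chitosan. It usually carries a trace of colour from the shell material and its processing, and stacking five or six films gives the light enough thickness to show it. With three matching batches, clean peeling and consistent strength, there is nothing to fix.

Keep them flat, cool and out of sunlight until next week, and skip any oven drying, since chitosan acetate films yellow further with heat and age. Humidity will affect the students' numbers far more than the tint, so cut the strips ahead of time and condition them together for 48 hours at about 50% RH. A closed box over saturated magnesium nitrate works well. Hand them out in zip bags, with a few spares for those that break at the grips.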